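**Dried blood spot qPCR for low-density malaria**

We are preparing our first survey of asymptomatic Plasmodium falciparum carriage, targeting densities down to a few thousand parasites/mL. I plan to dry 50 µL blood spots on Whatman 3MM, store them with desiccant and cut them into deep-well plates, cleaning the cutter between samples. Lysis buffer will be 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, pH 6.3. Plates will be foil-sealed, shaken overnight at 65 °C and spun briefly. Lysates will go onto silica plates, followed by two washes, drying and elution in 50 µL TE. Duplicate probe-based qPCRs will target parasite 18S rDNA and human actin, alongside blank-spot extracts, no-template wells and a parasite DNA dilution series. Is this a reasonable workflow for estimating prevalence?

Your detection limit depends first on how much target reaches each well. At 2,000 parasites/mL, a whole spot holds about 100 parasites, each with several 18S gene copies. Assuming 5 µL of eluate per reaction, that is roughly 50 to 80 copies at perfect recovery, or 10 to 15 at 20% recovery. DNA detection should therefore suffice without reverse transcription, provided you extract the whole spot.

That margin depends on the overnight incubation, so does longer lysis recover more parasite DNA, or only more DNA overall? Nearly everything in the eluate is human, and actin cannot answer for the parasite. Reasoning goes no further than that. It took experimental testing to find that the two can diverge: a night at 65 °C in this buffer can leave a few thousand parasites/mL undetectable even as actin improves. The cause is unknown and field evidence is lacking, but you would risk recording the very carriers you want as valid negatives.

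I would change lysis to one hour. Cut each spot into the buffer as planned, seal the plate and shake it at 65 °C for that hour. Spin it, load the silica plate immediately, wash twice, dry and elute in 50 µL TE. If you cannot finish that day, leave the spots dry and start the next morning.

As the one added check, prepare 50 µL spots at 2,000 parasites/mL and store them like the survey samples. Extract three before starting, with duplicate qPCRs, to establish your own 18S Ct, which should be around 30. Then carry one through every batch, and reject that batch's negatives if it fails, whatever actin shows.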